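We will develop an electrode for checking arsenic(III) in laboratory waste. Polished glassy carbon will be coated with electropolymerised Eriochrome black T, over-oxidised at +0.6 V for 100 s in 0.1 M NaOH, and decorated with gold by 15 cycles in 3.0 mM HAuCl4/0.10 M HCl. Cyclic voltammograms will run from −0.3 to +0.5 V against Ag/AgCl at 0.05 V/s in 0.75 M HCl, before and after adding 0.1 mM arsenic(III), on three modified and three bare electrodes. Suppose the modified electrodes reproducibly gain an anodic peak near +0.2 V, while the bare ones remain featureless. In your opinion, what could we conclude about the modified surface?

The obvious reading is that the modification makes arsenic(III) detectable where bare glassy carbon does not. This makes chemical sense. Towards the negative end of the sweep, arsenic(III) is reduced to elemental arsenic on gold, and on the positive sweep that deposit is oxidised back into solution. A peak near +0.2 V against Ag/AgCl is where this is expected in hydrochloric acid. Deposition on bare carbon is sluggish, so a featureless trace there is also expected.

The reading would be undone if the peak came from the coating itself. The dye polymer can carry redox-active quinone-like groups, and gold can dissolve in chloride solution. However, appreciable gold dissolution needs roughly +0.8 V or more, well beyond your +0.5 V limit. A polymer peak would also appear in the scans recorded before arsenic was added. Each electrode serves as its own blank, in the same acid, and gains the peak only after the addition. Agreement among three electrodes makes a chance surface defect an implausible cause as well.

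The comparison tests the finished coating as a whole. Gold is very probably the active component, but these scans do not tell you how much the polymer contributes. Likewise, they establish a response at 0.1 mM, about 7.5 mg/L, in clean acid, with calibration and recovery in actual waste belonging to the next stage of development.

In my opinion, the straightforward interpretation holds. The gold-decorated polymer surface gives a reproducible response to arsenic(III), consistent with deposition of elemental arsenic followed by anodic stripping, which bare glassy carbon does not give under these conditions. It is a sound basis for developing your stripping method.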